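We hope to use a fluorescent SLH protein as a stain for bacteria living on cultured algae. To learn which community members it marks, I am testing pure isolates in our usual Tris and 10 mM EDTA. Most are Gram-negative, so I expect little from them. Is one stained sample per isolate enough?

You need two from every isolate, one with EDTA and one without, including all those Gram-negatives. They may bind through their outer surface despite lacking the standard SLH ligand. EDTA disturbs lipopolysaccharide and S-layers, so an isolate could look blank in your test and then light up on the algae.

Judge what the stain marks from intact, untreated cells, compared with tag-only and validated nonbinding-mutant controls. Accept a negative only when both samples are dark. The frequency of such misses is not established, so check each isolate directly.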